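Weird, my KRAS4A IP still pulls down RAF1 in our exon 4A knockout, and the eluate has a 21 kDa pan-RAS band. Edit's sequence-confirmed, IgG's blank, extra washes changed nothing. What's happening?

Most likely your antibody also captures another RAS protein, which brings RAF1 along. KRAS4B, HRAS and NRAS all run near 21 kDa, and neither IgG nor extra washes would expose that cross-reactivity. Less likely, some 4A survives through contaminating wild-type cells or an in-frame edit.

Blot wild-type and knockout eluates with validated KRAS4B, HRAS and NRAS antibodies, using a light-chain-avoiding secondary. If that's ambiguous, use mass spectrometry for isoform-unique peptides. Check for residual 4A by RT-PCR across exons 3 to 4B, sequence the products, and reclone if needed.

If it cross-reacts, switch antibodies and require the knockout IP to be blank. Failing that, express N-terminally tagged KRAS4A at near-endogenous levels in your knockout, since C-terminal tags disrupt membrane targeting. Until then, don't attribute the wild-type RAF1 signal to 4A.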